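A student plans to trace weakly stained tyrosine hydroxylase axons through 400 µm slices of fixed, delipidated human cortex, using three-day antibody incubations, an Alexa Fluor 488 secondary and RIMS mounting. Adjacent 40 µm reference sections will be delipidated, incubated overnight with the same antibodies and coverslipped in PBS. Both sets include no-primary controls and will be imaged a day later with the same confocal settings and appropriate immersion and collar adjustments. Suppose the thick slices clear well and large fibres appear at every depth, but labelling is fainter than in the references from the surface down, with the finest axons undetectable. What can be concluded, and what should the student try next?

Faint labelling in a thick slice suggests poor antibody penetration, but that should leave a well-stained surface and a dim centre. Here the surface is also faint, despite three days of direct exposure, and large fibres are labelled throughout. Scattering and spherical aberration should likewise worsen with depth, and good clearing and appropriate optics argue further against them. Both sets were delipidated, so that step is a weaker suspect. The no-primary controls identify background but cannot reveal lost signal.

Something appears to be reducing signal throughout the slice. The larger tissue mass could deplete antibody, or longer processing could cost some labelling. However, the sets also spend a day in different media. RIMS is usually a concentrated iohexol solution, and a dye's brightness, or the retention of bound antibody, need not be the same there as in PBS. A uniform loss of Alexa Fluor 488 signal would leave large fibres visible while pushing the finest below detection. That is a plausible risk rather than an established cause. The result shows neither that fine axons are absent nor that longer incubation would recover them.

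The existing thin sections can separate these explanations. If they dim after transfer to RIMS, thickness and antibody supply cannot be responsible, although bleaching or storage could be, so a companion should remain in PBS. If they stay equally bright, the medium is unlikely to explain the loss.

The student should therefore image reference sections in PBS, move some into RIMS for a day, and reimage the same fields in both groups with matched settings and the appropriate optical corrections. If only the RIMS sections lose fine axons, the next thick slices should use a different index-matching medium or secondary dye. If both groups retain them, the student should keep RIMS and increase the antibody supply to the thick slices.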